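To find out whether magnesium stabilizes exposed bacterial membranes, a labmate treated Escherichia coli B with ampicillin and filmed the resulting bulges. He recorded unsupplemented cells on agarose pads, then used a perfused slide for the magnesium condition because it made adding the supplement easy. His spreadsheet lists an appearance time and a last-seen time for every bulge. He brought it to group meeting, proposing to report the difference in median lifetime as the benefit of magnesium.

Our review was that he had changed both magnesium and flow. Perfusion alone can lengthen apparent survival by breaking bulges free, after which they no longer grow toward bursting. A supplement that did nothing could therefore look protective.

We asked him to perfuse unsupplemented medium through the same type of slide, matching ampicillin, pump speed and the medium change, and to measure magnesium against that run.

His spreadsheet also needs a column for fate. Timing from one fixed starting radius, he should record whether each bulge burst on the cell or came away, as shown by a gap or independent motion. Last-seen times for bulges that floated off or remained intact are censored observations. He should then report how often detachment occurred in each arm and plot lifetimes with and without it, keeping it as a competing outcome. Silently excluding those bulges would tend to remove the longer-lived ones.

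The effect is only thinly documented, with cephalexin, so he should check his own movies for growth that stalls after separation.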